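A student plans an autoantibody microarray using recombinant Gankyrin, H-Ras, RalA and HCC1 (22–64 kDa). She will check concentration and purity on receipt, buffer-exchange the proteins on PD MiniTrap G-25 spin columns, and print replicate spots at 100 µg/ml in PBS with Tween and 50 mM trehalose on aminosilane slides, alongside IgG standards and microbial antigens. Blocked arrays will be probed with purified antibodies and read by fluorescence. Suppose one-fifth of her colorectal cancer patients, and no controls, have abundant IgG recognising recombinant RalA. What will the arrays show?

Let's follow the antigen from tube to slide. First we ask whether the spin column could lose or damage it. G-25 separates by size and relies on the protein being well above its exclusion limit of about 5 kDa. At 22–64 kDa, all four qualify and will emerge in the void volume after a brief, gentle spin. We might lose roughly 10–30%, which would dim the spots somewhat. To erase binding by abundant IgG, we would need to lose nearly all the RalA, and nothing about this small, ordinarily soluble GTPase suggests that. Measuring concentration again after exchange would confirm the printing dose.

Next we look at the surface. Aminosilane slides came into array work for DNA, whose uniformly negative backbone sticks to the positive coating. Our proteins lack that uniform charge, but they have acidic patches and hydrophobic regions and generally adsorb well enough. Tween at the usual low printing concentration may reduce retention a little, while trehalose protects the proteins during drying. Some molecules will unfold or land with an epitope hidden, but patient IgG is polyclonal and the spot presents many orientations. Losing every recognised epitope is unlikely. Different retention between proteins mainly means that we should compare people for a given antigen, without ranking antigens by brightness.

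Taking the purified antibodies to be each participant's own IgG, we expect RalA spots clearly above background in about one-fifth of the cancer patients, and near background in the other patients and the controls. The IgG standards should light up on every array, and the microbial antigens should react in both groups according to past exposure. The other three antigens will depend on whatever separate antibodies each person has. RalA alone would therefore show about 20% sensitivity, with no positive controls in this sample.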